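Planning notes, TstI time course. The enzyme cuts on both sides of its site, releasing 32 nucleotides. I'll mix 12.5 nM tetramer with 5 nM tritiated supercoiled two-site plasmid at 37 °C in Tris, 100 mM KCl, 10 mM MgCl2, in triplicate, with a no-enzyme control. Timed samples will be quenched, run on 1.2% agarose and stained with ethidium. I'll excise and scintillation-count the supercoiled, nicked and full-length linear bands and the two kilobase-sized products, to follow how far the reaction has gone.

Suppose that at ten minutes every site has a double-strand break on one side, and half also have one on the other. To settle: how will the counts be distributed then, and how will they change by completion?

If I ended up with the wrong completion time despite tight triplicates and an intact no-enzyme control, where would I have gone astray? I'd look first at what moves counts between bands. One nick converts supercoiled plasmid to open circle, a double-strand break at one site makes it linear, and a break at the other site gives the two large products. It doesn't matter which side of either site is cut. At ten minutes, then, every plasmid has already become two pieces, although only half the sites are fully processed.

Could I see the remaining cuts? Each trims about 32 base pairs from a kilobase-sized fragment, which will stay within the same slice of a 1.2% agarose gel. The released piece will run far ahead, outside the bands I count. Taking a 4 kb plasmid as a rough example, both excised pieces together carry about 1.6% of the label. Half of that has already gone, leaving a further loss of about 0.8%, well below the likely scatter from cutting and counting slices. This blind spot is certain, and my control cannot reveal it.

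I also wonder whether bound tetramer could hold the cut ends together and mimic less-digested DNA. That would need the complex to survive quenching and electrophoresis, which is unlikely if I include SDS or proteinase K with the EDTA.

So at ten minutes I expect background counts in the supercoiled, nicked and full-length linear bands, and essentially all the counts in the two products, divided roughly in proportion to their lengths. The distribution will look the same at completion, so the reaction will appear finished with half the sites still awaiting their second break. To follow that step, I'll run parallel samples on polyacrylamide and quantify the 32-nucleotide product against a limit digest, using a more strongly labelled substrate if needed. It should double between ten minutes and completion.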